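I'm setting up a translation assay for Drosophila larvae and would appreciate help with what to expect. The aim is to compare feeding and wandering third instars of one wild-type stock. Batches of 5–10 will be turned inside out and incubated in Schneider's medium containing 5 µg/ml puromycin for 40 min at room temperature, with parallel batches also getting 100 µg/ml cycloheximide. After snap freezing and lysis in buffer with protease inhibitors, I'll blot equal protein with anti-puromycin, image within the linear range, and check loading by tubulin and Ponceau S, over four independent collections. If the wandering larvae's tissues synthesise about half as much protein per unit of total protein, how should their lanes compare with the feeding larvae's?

The wandering larvae's lanes should show roughly half the anti-puromycin signal of the feeding larvae's lanes. Expect a smear across a broad range of molecular weights in both, fainter in the wandering samples, with similar total Ponceau S staining. The cycloheximide lanes should be close to background for both stages.

Puromycin is incorporated into growing chains by elongating ribosomes. At a low concentration and over a short pulse, the amount of tagged peptide is approximately proportional to the rate of translation. Since you are loading equal protein and imaging in the linear range, half the synthesis per unit protein should give about half the signal. Cycloheximide blocks elongation, so the loss of the smear in those lanes confirms that it depends on translation.

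The tagged chains are truncated, and you might wonder whether the proteasome removes them before you freeze the tissue. Some will be lost, but losing a similar fraction at both stages leaves the ratio unchanged. To distort the comparison seriously, one stage would have to clear a much larger share of them within the pulse. With only 40 minutes at room temperature, and new tagged chains being made right up to freezing, a modest difference in turnover would shift the ratio only slightly against a twofold effect. I would not add a proteasome inhibitor, which can itself alter translation.

To quantify, integrate each whole lane over the same molecular weight range, subtract the matching cycloheximide background, and normalise to Ponceau S, with tubulin as a supporting check. Individual bands may differ because the two stages make different proteins. Calculate the wandering-to-feeding ratio within each collection, and expect the four values to scatter around 0.5.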